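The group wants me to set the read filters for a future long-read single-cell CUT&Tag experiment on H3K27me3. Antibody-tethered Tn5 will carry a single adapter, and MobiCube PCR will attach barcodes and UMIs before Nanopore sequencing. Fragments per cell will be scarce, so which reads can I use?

I'll include reads with twin UMIs whose inserts map once. They look suspicious, yet in GM12878 dscNanoATAC they account for about four in five dual-barcode reads, or half of usable reads overall. CUT&Tag plausibly behaves similarly, though its share is unsettled. Using about 100,000 reads not yet filtered for clipping, I'll verify that matches far exceed those from shuffling UMIs within cells, and that they have varied UMIs and single alignments. My pipeline will start with no UMI-agreement filter and will identify duplicates by cell barcode and mapped position.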